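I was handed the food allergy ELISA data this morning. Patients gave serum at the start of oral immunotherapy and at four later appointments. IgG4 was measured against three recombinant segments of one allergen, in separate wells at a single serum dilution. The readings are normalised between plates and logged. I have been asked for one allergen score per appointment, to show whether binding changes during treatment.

My instinct is to take the darkest well. But what if one segment nearly exhausts the assay's range at baseline? I would draw a flat line however much the other two rose beneath it. Watching for a change of winner would not help, since that segment would always win.

So I first need to know whether the segments travel together. I'll calculate the three pairwise Pearson correlations over appointments for each patient, then average everything. I have no unreactive proteins as a benchmark, which makes segment plots and raw absorbances especially important.

If I see a high, motionless segment above moving ones, I'll use (x₁ + x₂ + x₃)/3 on the logs at every appointment. That preserves two thirds of a rise shared by the weaker pair. The strong segment stays in, since it could be the principal target. I'll compare this with the maximum and show the segments separately if change remains obscured.

If only one unsaturated segment responds, I'll keep the maximum. The precedent is slim and comes from arrays, so I'll plot before choosing.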